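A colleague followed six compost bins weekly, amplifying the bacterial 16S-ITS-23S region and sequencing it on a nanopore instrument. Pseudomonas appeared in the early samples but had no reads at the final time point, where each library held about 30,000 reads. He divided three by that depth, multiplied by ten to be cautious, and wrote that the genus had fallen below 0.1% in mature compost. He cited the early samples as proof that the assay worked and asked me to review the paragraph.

The 0.1% figure should come out. Zero reads among N give a 95% ceiling of roughly 3/(N × r), with r being recovery relative to the rest of the community. His tenfold margin assumes that r is at least 0.1, yet it can be almost zero. Long ribosomal amplicon profiles can miss a genus that makes up 10% or more of the community, and nanopore workflows also depend on amplification and taxonomic assignment. The early positives offer no guarantee, since mature compost may hold different strains.

I recommend the following steps, of which the third matters most.

1. Take a mock community, preferably including compost Pseudomonas isolates, from extraction through classification, and confirm that every member appears. Evidence for severe dropout is limited and mixed, so his kit needs its own check. A pass covers only the strains tested.
2. Classify the reads before length filtering and error correction, and examine unassigned sequences and neighboring genera. An empty search still leaves failed amplification possible.
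3. Assay the same extracts with different primers, using either short-read 16S or Pseudomonas qPCR paired with total bacterial qPCR. Include known positives and extraction blanks.
4. If the genus is clearly above the blanks, record the nanopore result as a false negative. If it is not, use the second assay's validated detection limit, as a fraction of 16S copies, for the ceiling.
5. If no confirmation is possible, omit the percentage and write: "Pseudomonas was not detected in about 30,000 16S-ITS-23S reads per final sample. This method can miss abundant taxa, so the result does not show that the genus was absent or rare."

He should also treat the number of positive bins as a minimum. Any dropout would raise the other genera's percentages and could make mature compost look less diverse than it is.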